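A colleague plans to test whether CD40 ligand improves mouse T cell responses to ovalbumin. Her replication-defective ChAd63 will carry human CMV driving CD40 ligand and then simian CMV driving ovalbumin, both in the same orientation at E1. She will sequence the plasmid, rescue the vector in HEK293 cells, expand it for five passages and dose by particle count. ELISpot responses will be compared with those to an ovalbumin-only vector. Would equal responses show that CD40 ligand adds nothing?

No, because the mice might receive hardly any CD40 ligand gene. In ChAd63 grown in HEK293 cells, a gene between human and simian CMV promoters can disappear almost completely within three passages. The promoters probably recombine, although they are only about 61% identical. Her genes may be lost at a different rate, but neither the plasmid sequence nor the particle count would reveal it. I recommend these changes.

1. Decide whether every transduced cell must receive both genes. If not, grow two single-cassette vectors and mix them for injection. Titrate the ratio, including an excess of the adjuvant vector, since equal doses can miss an adjuvant effect.

2. If one genome is essential, first try human CMV upstream and human EF1α downstream, with different polyadenylation signals, at E1 of Ad5. This gives a usable vector with other genes, but the promoter's share of the credit is not established, so copy the whole layout and move the control to Ad5 too. EF1α is reasonable for mice, although theoretical integration concerns about its human sequence may make it unsuitable for a clinical vaccine.

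3. Purify any tandem virus at the passage to be injected. Digest its DNA beside the parental plasmid, using enzymes that release the CD40 ligand gene. A faint gene fragment accompanied by new bands shows rearrangement. A matching pattern excludes major loss but can hide a small deleted population.

4. Before setting doses, run quantitative or digital PCR for the gene and the backbone. The retained fraction is (gene/backbone in virus) divided by (gene/backbone in plasmid).

5. If there is loss, sequence the junction. A hybrid promoter confirms promoter recombination, while breakpoints elsewhere mean that a promoter swap may not help.

She should redesign now and immunise only with a stock shown to carry the adjuvant gene.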